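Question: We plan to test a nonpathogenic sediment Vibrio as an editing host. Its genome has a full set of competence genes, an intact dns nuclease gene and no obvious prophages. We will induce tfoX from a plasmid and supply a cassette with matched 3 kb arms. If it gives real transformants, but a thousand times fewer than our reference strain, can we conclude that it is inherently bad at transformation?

Best answer: You would be drawing a general negative from a single way of asking. Anything that shows its worth only alongside another signal looks unimportant when that signal is faint. Grey mould genes for detoxifying reactive oxygen can seem needless on detached tomato leaves, yet matter on other hosts, possibly because those mount a stronger oxidative attack.

Your tomato leaf is induction with tfoX alone. DNA uptake also requires QstR, whose control varies between strains, and having the genes doesn't mean expressing them. You might label a usable host hopeless.

All you could conclude is that it transforms poorly with that plasmid. It may be QstR-limited, so test co-expression before knocking out dns. Clone qstR downstream of tfoX, then run empty vector, tfoX and tfoX-qstR in both strains with 300 ng of donor. Compare resistant colonies per viable cell on a log scale. A strong reference should change little, while a large rise in your isolate would point to QstR. There are few data on how often this works, but gains can top 100-fold, so make the plasmid swap first.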